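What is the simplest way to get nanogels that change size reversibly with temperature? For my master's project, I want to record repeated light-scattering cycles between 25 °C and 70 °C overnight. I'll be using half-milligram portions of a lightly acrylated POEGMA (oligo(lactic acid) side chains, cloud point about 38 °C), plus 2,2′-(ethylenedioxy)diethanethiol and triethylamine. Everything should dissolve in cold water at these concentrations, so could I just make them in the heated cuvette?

The natural first attempt is just that: mix everything cold and jump to 70 °C. You get small, uniform particles, and then your first cooling ramp dissolves them, even if you wait two hours before starting it.

Make them outside the instrument, using tetrahydrofuran (THF). Take up one 0.5 mg portion in 1 mL of THF along with catalytic triethylamine and 97 µL of your dithiol, prepared at 0.97 g/L in THF. In a fume hood, add this by drops to 3 mL of pure water already at 70 °C, with strong stirring and no salt. Leave it vented at that temperature for two hours, letting the THF evaporate in the first half.

The hot diameter will be around 150 nm, much as with your cuvette method, but these clustered particles swell almost threefold in diameter at 25 °C and contract when warmed. Thiol-acrylate bonds are the likely glue, though why the preparation matters is still an open question.

Run one cycle beside a batch made without dithiol, watching intensity as well as size. If that batch dissolves and yours swells and recovers, start the overnight programme.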